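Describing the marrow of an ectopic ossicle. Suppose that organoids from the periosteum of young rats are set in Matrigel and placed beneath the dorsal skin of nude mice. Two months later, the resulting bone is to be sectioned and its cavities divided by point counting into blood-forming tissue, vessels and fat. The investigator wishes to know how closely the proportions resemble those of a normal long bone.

Conventionally, round empty profiles on H&E are scored as fat. This serves for healthy, uninjured marrow that never received gel, but these ossicles contain similar profiles that are negative for perilipin and Oil Red O. Persisting Matrigel probably accounts for them, though this is unproven and undetected lipid remains possible.

Tissue must therefore be reserved at harvest for frozen sections, untouched by lipid solvents. Both stains are applied to adjacent sections, alongside identically prepared fatty marrow to show that they work. Assign a point to fat only where lipid lies within a perilipin-positive rim.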